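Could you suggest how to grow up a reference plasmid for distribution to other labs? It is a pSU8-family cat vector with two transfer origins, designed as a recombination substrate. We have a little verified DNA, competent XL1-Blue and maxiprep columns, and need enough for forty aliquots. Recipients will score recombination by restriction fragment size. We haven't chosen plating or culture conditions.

Bulking up a potentially unstable construct gives any better-growing derivative many generations to gain ground. Some root bacteria, for instance, shed a marker plasmid when grown without antibiotic, so the population counted is no longer the one that was labelled. Your paired origins are the possible liability, and you could end up shipping a derivative whose bands get mistaken for recombination products.

The root example might suggest selecting harder, but these vectors have a peculiarity. Chloramphenicol at 25–40 µg/ml can enrich copies carrying host IS10 just upstream of cat, probably because they confer more resistance. The insert survives, and the backbone lengthens by 1.3 kb.

Use about 10 µg/ml in plates and broth from the start, checking that untransformed cells cannot grow. Go from colony to maxiprep in as few transfers as possible. Before aliquoting, size backbone and insert separately beside your verified DNA. If a larger backbone appears, begin again from an unaffected clone.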